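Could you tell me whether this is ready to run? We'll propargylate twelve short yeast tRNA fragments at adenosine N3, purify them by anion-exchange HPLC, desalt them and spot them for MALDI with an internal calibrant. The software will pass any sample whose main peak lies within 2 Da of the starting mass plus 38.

Your pass rule allows for one transformation, although a procedure can modify any susceptible group it reaches. Crystallographers meet this when a kinase meant for one site probably phosphorylates a nearby linker too, inviting a wrong model. Here purification could change the alkylated base, and the software would reject usable RNA.

After denaturing gels, N3-propargyladenosine reads +28 Da, probably because the ring opens (+56 Da) and then deformylates. Nobody has established which step does this, so for your column it remains a suspicion.

Before running all twelve, compare one fragment unmodified, freshly reacted and purified. Search for +38, +56 and +28 Da, and set the rule from those spectra. If you see a 10 Da drop, test with biotin azide, since the converted product should still click and shift on a gel.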